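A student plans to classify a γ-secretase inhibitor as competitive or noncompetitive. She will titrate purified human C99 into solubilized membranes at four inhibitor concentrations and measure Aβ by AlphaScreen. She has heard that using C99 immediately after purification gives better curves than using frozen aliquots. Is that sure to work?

**1. Does fresh substrate avoid the storage problem?**

Yes. It has never been stored, and in the assay where the problem was described, it reportedly gives low scatter, proportional dilution and hyperbolic curves. It cannot prevent every bad reading, so persistent scatter should send her to check for old Aβ solutions and weakening enzyme.

**2. Why isn't a highly active frozen stock good enough?**

Her classification depends on how apparent Km and Vmax change. In that same assay, frozen C99 is said to retain high activity at saturation while producing lags or steps at low substrate, especially after a week at −80°C. A distorted Km could suggest the wrong mechanism, even with excellent synthetic standards.

**3. What should she do if purifying every time is difficult?**

She should test her lowest concentration in triplicate, alongside fully inhibited blanks, reading three twofold dilutions in range against C99-matched standards. Agreement among replicates and among dilution-corrected values permits provisional use, pending one comparison with fresh substrate. If either disagrees, she should run all four titrations with fresh C99.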